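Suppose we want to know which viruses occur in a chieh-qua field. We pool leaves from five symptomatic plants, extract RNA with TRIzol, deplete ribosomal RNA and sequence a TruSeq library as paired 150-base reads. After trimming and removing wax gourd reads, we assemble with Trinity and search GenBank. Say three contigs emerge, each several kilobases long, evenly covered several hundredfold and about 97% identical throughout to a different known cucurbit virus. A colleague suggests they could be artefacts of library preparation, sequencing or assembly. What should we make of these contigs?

We should take these contigs as good evidence that three known cucurbit viruses are present in the pooled sample.

Could the procedure have manufactured them? Library preparation and sequencing introduce scattered base errors, duplicates and occasional chimeric fragments, and Trinity can join pieces wrongly. All of these alter sequence that is already there, and none can turn plant RNA into several kilobases matching a virus at 97%. The assembly was also built before we searched GenBank, so the references could not have shaped it. At several hundredfold depth, random errors are outvoted, while a false join would usually show as a break in coverage or an abrupt change in the match, and we see neither. Stray reads from another library would typically give thin, patchy coverage. A 3% difference from a database entry is ordinary variation between isolates.

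We can therefore report isolates of all three viruses from this field, each occurring in at least one of the five plants. RT-PCR on individual plants would tell us which carries which.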